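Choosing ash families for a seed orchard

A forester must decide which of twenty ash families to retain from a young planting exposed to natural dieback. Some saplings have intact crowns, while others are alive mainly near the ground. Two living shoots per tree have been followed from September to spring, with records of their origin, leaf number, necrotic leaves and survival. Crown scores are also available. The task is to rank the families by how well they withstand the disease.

A fair ranking requires comparable shoots. A susceptible sapling that has lost its crown often offers only vigorous collar sprouts, and these can carry little necrosis and nearly all survive to spring. Raw family averages may therefore reward the very families that have died back most.

First assign shoots with more than 20 leaves to a separate class, and calculate their fraction, f, in each family. Their influence follows from this relationship:

Pooled mortality = (1 − f) × ordinary mortality + f × vigorous shoot mortality.

Thus, if a third of a family's shoots are vigorous and all survive, its mortality appears a third lower than that of its ordinary shoots.

Rank families on ordinary shoots together with crown scores, allowing for tree and plot effects. Keep trees with no living branches in the crown assessment as severely damaged. Then repeat the ranking with all shoots and inspect any family that rises.

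The sprout pattern rests on limited field observation, so check it by plotting necrosis and mortality against leaf number within plots. Healthy regrowth does not establish lasting resistance.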